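A crystallographer seeing untidy density at a trifluoromethyl group would assume that the group is rotating. Usually it is, but I've just read that weeks in wet ethanol can sometimes convert it to a carboxylic acid, so the crystal holds a new compound.

A biochemist would similarly trust a cysteine blocker to preserve a disulfide link between proteins. Yet the link can break as the proteins unfold, probably attacked by a buried cysteine that the blocker missed. The chemistry differs, but both people believe their material is settled while it can still change.

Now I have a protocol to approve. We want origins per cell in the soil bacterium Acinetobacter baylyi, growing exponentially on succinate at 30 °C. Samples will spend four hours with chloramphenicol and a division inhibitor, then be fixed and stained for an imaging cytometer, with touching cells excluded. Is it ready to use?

Our four hours offer the same opportunity as those weeks in solvent, and chloramphenicol, like the blocker, may leave the crucial reaction possible. Cells that initiated during the wait would finish with doubled chromosome numbers. I'd get tidy peaks and too many origins. Cutting the wait short would only leave forks unfinished.

In E. coli, this drug stops translation almost immediately but can be slower than rifampicin to stop initiation, probably because transcription continues. Labs don't all agree, and for Acinetobacter I can only suspect it.

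I'll ask for one culture to be divided between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), each with cephalexin (36 µg/ml). These are E. coli conditions, so we must verify that division stops and replication finishes before comparing means. If the rifampicin mixture works, it becomes our method, and any chloramphenicol count goes down as an upper bound.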